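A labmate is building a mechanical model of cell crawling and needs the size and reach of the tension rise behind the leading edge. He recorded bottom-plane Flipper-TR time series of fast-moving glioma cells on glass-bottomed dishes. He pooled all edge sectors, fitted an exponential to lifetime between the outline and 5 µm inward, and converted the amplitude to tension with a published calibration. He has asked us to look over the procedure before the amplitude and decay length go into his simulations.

Neither parameter is ready, because the fit probably describes mostly the boundary between adhered and free membrane. On glass, adhered membrane reads about 0.25 ns shorter. At the outline, the slice also captures free membrane curving upward, which best explains a high-lifetime rim that fades within 1–2 µm and survives actin arrest. Fitting it gives the model too large an amplitude and too short a reach. He should redo the analysis as follows.

1. Record the bottom plane over time and another plane about 3 µm higher. Segment the upper plasma membrane to measure the top-bottom difference in these cells.
2. Separate advancing, quiet and retracting sectors using thresholds of ±0.2 µm/min.
3. Bin lifetime to at least 10 µm from the outline where possible. His 5 µm endpoint still lies inside a protrusion's gradient.
4. Repeat with actin arrested by 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The distance at which this profile flattens gives the rim width.
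5. Calculate Δτ(d) = τ_untreated(d) − τ_arrested(d) at each distance d. This is the key correction. Match cell shapes, ideally with micropatterns, since the subtraction is less established for freely moving cells.
6. Compare slopes and absolute lifetimes beyond the rim. Without a matched control, omit the outer 2 µm from the fits.

Advancing sectors should show a roughly linear decline over about 10 µm, and this is what belongs in the model. Retracting sectors should fall to a low plateau, averaging about 0.15–0.3 ns below protrusions.

As checks, arrest should remove the long slope while leaving the rim and top-bottom difference, and 85 µM CK-666 should lower lifetime and weaken the gradient. Finally, lifetime also depends on lipid composition, so he must calibrate his own cell type before converting to tension.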